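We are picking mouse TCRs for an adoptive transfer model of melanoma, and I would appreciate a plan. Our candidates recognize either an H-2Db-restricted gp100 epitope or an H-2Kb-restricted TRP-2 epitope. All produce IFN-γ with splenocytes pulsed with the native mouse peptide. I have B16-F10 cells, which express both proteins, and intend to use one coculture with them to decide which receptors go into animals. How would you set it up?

Run B16-F10 beside an antigen-overexpressing B16 derivative and an unrelated H-2b line, such as MC38, expressing each full-length mouse protein. Include antigen-negative versions of both backgrounds, and check surface MHC, which is often low on B16.

A single line may show too little of an epitope to trigger a usable receptor, and pulsed splenocytes cannot warn you because they need not process the protein. The evidence behind this panel comes from just one hepatitis B epitope, so check your own system by comparing expression levels within a line, then backgrounds at similar antigen and MHC levels.

Measure IFN-γ and killing at 1:1 through 1:50, counting TCR-positive effectors only. Trust a negative only where another receptor against the same epitope responds specifically; a TRP-2 response cannot vouch for gp100. If an entire group stays silent, increase antigen and change the host line before abandoning it.

Remove anything that reacts without antigen, and rank the rest within each epitope, including their function in CD4 cells. Finally, confirm your choices against the tumor cells you will implant.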